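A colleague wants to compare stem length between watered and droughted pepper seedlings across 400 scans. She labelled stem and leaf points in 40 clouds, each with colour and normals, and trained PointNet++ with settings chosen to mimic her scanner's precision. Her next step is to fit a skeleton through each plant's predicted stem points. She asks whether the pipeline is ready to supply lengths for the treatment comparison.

Before measuring lengths, try retraining with coordinate jitter far larger than scanner error. Missed stem points break skeletons, and with so few plants the network can easily overfit. Realistic jitter may barely help, whereas 4-11% of plant height can add roughly 15 points of stem F1, probably by discouraging memorised positions while colour and normals remain informative.

Scale each plant to unit height, saving the factor, and compute normals. At every training load, add fresh, independent Gaussian noise to each coordinate, with clipping disabled. Leave colours, normals, labels and evaluation clouds alone. Compare standard deviations of 0, 0.02, 0.04, 0.08 and 0.12, even where the seedlings become unrecognisable, and go higher if scores are still rising.

Choose from the plateau of validation stem F1, averaged over several seeds. The evidence for this gain is narrow, so confirm it on untouched plants from both treatments. Then segment the clean scans, restore their scale and check some skeleton lengths against a ruler.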